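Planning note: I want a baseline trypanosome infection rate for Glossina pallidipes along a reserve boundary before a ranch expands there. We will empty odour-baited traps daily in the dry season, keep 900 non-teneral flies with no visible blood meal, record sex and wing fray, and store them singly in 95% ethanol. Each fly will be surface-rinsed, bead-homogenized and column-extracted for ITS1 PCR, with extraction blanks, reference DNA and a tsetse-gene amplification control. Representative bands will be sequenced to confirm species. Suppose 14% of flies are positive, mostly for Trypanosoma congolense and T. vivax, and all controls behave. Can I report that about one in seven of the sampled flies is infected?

Your controls deal with the usual laboratory worries. Clean blanks argue against contamination, the tsetse gene against failed extraction or gross inhibition, and sequencing against misidentified bands. Sampling error is also modest, since 126 positives out of 900 gives an interval of roughly 12 to 16%, somewhat wider if positives cluster by trap. Trap bias and season limit extrapolation, but your claim concerns only the sampled flies.

The harder issue is how trypanosome DNA gets into a fly. Every non-teneral fly has fed, and beside a reserve many meals will come from infected wildlife. Most ingested trypanosomes die without establishing an infection, yet their DNA can remain amplifiable for days. Excluding visibly fed flies removes the freshest meals, but tsetse feed every few days, so even a hungry fly may carry residue from its last one. Rinsing cannot remove that, and a whole-fly homogenate mixes it with any established parasites. Both sources would give the same band and sequence, with every control behaving.

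This matters particularly for T. vivax, which develops in the mouthparts, so its DNA in the gut says little about infection. Wing fray will not separate the two explanations, and nothing else in the design tells you how large the excess is. It could also change when cattle replace wildlife as hosts, distorting the comparison your baseline is meant to support.

Calling one in seven infected therefore risks a substantial overestimate. Report that 14% carried detectable trypanosome DNA. To obtain the infection rate you want, dissect a random subset of a few hundred flies while they are fresh, before they go into ethanol, and examine the mouthparts, midgut and salivary glands for live parasites.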